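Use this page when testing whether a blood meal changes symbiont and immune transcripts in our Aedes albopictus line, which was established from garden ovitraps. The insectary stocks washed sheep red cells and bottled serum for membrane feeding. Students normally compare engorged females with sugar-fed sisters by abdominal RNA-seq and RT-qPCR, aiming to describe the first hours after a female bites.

1. Confirm Wolbachia carriage, then check whether the serum was heat-inactivated. Heating can mask the symbiont's response and alter hundreds of host genes, so obtain unheated stock.
2. Split each donor's serum. Heat half at 56°C for 30 minutes and freeze half promptly, so that donor differences cannot mimic heating.
3. Mix each 1:1 with identical washed cells. Check hemolytic activity and record any anticoagulant, because EDTA inhibits complement.
4. Feed both meals alongside sugar. Take at least four pools of five abdomens per group at six hours, and ideally later, since timing may matter.
5. Deplete ribosomal RNA to retain bacterial messages. Calculate symbiont reads per million host-mapped reads.
6. Verify with 2^−ΔCt, where ΔCt is groEL Ct minus RP49 Ct. Add DNA qPCR to track bacterial numbers.
7. Estimate all three contrasts with confidence intervals. Base claims about biting on unheated versus sugar, because heated versus sugar describes only that diet. Unheated versus heated measures the heating effect, which is little studied and needs checking in our line.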